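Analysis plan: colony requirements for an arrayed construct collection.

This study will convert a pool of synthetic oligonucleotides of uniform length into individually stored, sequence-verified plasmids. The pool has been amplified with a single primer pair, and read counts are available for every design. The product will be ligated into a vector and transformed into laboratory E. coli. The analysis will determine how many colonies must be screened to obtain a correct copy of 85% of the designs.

Design frequencies will be measured from the plated transformants before any picking target is set. Representative plates bearing far more colonies than the intended pick will be scraped and their plasmids sequenced with minimal amplification. Companion plates will be retained. Outgrowth will be short, and independent transformants will greatly outnumber picks.

Amplicon-based projections will be reported only as best cases, because cloning can deplete many designs from a balanced pool. Interim planning will allow for 50% recovery, a weakly supported placeholder that the plate data will replace. Skew will be assessed at equal read depth by correlation, dropouts and Gini coefficient.

Recovery at N picks will be the mean of 1 − (1 − u·p·q)^N across all designs. Here p is plate frequency, zero if undetected, while u and q are the pure, readable fraction and sequence-perfect fraction from pilot clones.

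A plateau below 85% will trigger independent recloning or smaller-pool resynthesis, since further picks would mostly repeat abundant designs. Picking will proceed in batches, with forecasts updated, until a new design costs more to find than to remake.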